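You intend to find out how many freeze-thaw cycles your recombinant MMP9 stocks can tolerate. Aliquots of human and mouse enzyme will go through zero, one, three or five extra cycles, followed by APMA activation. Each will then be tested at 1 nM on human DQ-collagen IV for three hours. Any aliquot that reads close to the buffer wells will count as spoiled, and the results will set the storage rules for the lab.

Fluorescence in this assay appears when cleavage relieves the quenching of dye on the substrate, so it reports only whether the enzyme cuts that substrate at that dose. Human MMP9 at 1 nM digests human DQ-collagen IV well. Expect mouse MMP9 at 1 nM to give no usable signal, even when it is active on gelatin or peptide. This expectation comes from bench experience, and the cause is unknown. Under your plan, good mouse aliquots could all be scored as spoiled, including those given no extra cycles.

Measure the storage losses on DQ-gelatin instead.

1. Activate every aliquot overnight with APMA at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.
2. Prepare wells containing 25 µg/ml DQ-gelatin, including blanks without enzyme. Start with mouse MMP9 at 1 nM and human MMP9 at 0.25 nM.
3. Follow fluorescence for 30 minutes at 485 nm excitation and 520 nm emission. Include dilutions of each zero-cycle aliquot, and work at a dose where the rate is proportional to the amount of enzyme.
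4. For each aliquot, calculate activity as (sample slope − blank slope) / enzyme concentration.
5. Divide that activity by the zero-cycle activity for the same species, and multiply by 100 to obtain the percentage retained.

The QXL 520/5-FAM peptide also works. Use it at 20 µM with 0.15 nM mouse or 0.06 nM human enzyme, and take the linear slope at 37°C with excitation at 494 nm and emission at 521 nm.

If a mouse aliquot is flat on collagen IV but cleaves gelatin, it contains active enzyme. If it fails on gelatin too, reactivate or replace it. Set the permitted number of thaws from the activity retained on gelatin or peptide.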